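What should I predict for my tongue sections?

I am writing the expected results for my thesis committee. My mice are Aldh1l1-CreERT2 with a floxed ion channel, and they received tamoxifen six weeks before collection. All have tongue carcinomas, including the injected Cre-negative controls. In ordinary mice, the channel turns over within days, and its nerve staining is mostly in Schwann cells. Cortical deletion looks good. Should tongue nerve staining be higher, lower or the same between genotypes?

The usual prediction is "the same," because this is called an astrocyte line. That overlooks Aldh1l1 in tongue Schwann cells and the driver's ability to reduce floxed proteins in those nerves. For your short-lived, mostly glial channel, predict lower staining in Cre-positive mice. Leave the magnitude open, as there is little evidence to set it. To check, look for Aldh1l1 overlap with S100 in your sections, then compare background-corrected channel intensity within S100-defined nerves against your controls, treating each mouse as one observation.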